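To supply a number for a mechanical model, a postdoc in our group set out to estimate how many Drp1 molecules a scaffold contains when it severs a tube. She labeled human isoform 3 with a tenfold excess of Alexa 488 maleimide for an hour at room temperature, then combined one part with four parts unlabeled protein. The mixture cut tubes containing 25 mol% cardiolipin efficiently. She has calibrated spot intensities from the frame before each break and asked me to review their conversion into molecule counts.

Most people would convert brightness to labeled molecules and multiply by five. That assumes labeled and unlabeled Drp1 enter scaffolds equally, which efficient cutting cannot establish. Her labeling conditions all but destroy lipid-stimulated hydrolysis and can prevent binding. The unlabeled majority may have built the scaffolds, leaving her count too low.

She should hold the estimate and examine the conjugate with no unlabeled protein added. Using malachite green, she should measure hydrolysis by 1 µM protein with 1 mM GTP at 37 °C, with and without 100 µM lipid as 25:75 cardiolipin:DOPC liposomes. A stimulated-to-basal ratio near one disqualifies it, and absolute rates should be compared with wild type. It must also remain on tubes after a ten-minute incubation and a wash.

She will probably need new movies. A C-terminal monomeric EGFP fusion, used 1:1 with unlabeled Drp1, is one workable replacement, although GFP impairs either end. BODIPY-FL iodoacetamide can retain stimulation but may cause aggregation. Reports differ between labs, so she must put any replacement through both tests. Even then, her count should state equal incorporation as an assumption.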